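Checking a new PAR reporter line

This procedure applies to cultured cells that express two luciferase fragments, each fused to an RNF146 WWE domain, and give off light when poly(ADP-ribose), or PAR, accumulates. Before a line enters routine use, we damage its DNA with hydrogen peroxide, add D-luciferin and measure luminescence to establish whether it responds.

1. Treat for 30 minutes with twofold peroxide steps from about 3 to 200 µM. Expect rising signal around 12.5–50 µM. Conventional doses of several hundred micromolar suppress luminescence, making working sensors look dead.
2. Choose a dose on the rising slope, since the 50 µM ceiling comes from one cell line and yours may differ.
3. Treat a matched line carrying nonbinding WWE R163A on its N-terminal fragment, to expose effects on luciferase.
4. Divide each line's treated mean by its vehicle mean. A sensor-only rise indicates PAR, while a shared fall indicates interference.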